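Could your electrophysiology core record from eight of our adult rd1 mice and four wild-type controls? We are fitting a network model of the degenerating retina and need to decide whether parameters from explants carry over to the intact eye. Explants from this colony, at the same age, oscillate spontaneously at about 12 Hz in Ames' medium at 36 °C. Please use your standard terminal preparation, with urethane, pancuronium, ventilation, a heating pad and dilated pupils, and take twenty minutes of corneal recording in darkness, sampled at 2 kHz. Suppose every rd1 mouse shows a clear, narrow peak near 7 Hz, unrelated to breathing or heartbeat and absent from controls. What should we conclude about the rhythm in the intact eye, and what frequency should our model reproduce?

The comparison is between about 12 Hz in explants at 36 °C and about 7 Hz at the cornea of anaesthetised mice. Colony and age are matched, so neither is a likely explanation for the gap.

Breathing and heartbeat have been excluded, pancuronium should suppress eye muscle activity, and sampling at 2 kHz is ample. Equipment noise should also appear in controls. Urethane permits brain rhythms in this range, but a corneal peak in every mutant and no control favours a retinal source. Eight consistent animals are enough to take its presence seriously.

Its frequency is harder to interpret. The heating pad maintains the trunk, whereas a mouse eye is small, exposed and, in this preparation, unblinking and in contact with an electrode and fluid. The retina could be several degrees below core temperature. If the underlying kinetics change two- to threefold per ten degrees, cooling by roughly five to eight degrees would explain the whole difference. Smaller cooling could explain part of it.

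Urethane also affects excitatory and inhibitory receptors, so it could slow the network even in a warm eye. Both influences would act on every mutant alike, which means that a narrow, reproducible peak does not exclude them. The controls cannot help, because they have no rhythm to slow. The intact retina might truly oscillate more slowly than one in Ames' medium, but this experiment changes temperature and drug exposure together with intactness.

I would conclude that the intact rd1 eye very probably oscillates, at 7 Hz under this preparation, and that transfer of the explant parameters remains untested. The model should keep 12 Hz as its provisional target at 36 °C, labelled as an explant value. Before any refitting, I would make one check, recording from a few awake, head-fixed rd1 mice in darkness with ocular temperature measured, since that removes the anaesthetic and should restore normal warmth. I am fairly confident that 7 Hz should not yet be treated as the natural frequency, and much less sure that the awake value will reach 12 Hz.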